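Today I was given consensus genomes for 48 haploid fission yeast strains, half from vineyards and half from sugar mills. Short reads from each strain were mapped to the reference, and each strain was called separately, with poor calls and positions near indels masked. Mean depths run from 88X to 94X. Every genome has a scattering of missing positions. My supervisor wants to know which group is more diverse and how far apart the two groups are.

Do I need to set any strains aside? That matters when depth is unequal, because shallow genomes come out too close to the reference and to each other. In that case I would keep the genomes above the depth where distance levels off, since demanding complete sites throws away real variation. But these all sit near 90X, so no depth difference could separate the groups. I will use all 48 as usual, dividing each pair's differences by the sites called in both, then averaging within groups for π and between them for Dxy.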